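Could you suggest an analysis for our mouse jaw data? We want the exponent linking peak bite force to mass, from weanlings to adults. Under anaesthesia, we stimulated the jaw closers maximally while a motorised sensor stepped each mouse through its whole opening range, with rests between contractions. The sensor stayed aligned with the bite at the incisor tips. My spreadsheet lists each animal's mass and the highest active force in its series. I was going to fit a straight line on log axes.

Go ahead with that line. Regress log peak force on log mass, inspect the residuals for curvature, and give the slope with its confidence interval.

Had you used a single plate spacing, I would first have asked for the optimal opening angle in each size class. That angle can move as animals grow, so correcting with a common curve can worsen the estimate. Your motorised series already located the maximum for every mouse, at whatever angle it occurred. The spreadsheet therefore holds the quantity you want, and it needs no adjustment for gape.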